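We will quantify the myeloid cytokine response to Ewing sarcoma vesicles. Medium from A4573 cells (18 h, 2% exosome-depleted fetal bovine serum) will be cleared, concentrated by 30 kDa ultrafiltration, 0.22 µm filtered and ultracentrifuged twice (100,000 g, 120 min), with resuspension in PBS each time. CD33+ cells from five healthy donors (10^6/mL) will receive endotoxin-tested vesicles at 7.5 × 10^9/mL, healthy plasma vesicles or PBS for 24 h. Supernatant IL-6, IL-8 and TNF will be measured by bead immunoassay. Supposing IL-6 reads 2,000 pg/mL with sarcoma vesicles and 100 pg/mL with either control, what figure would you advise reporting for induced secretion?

I'll start by tracing whether IL-6 could reach the assay without the myeloid cells making it. Any IL-6 from the tumour cells might be partly retained by the 30 kDa membrane, but soluble cytokine will not pellet at 100,000 g. Two spins should each remove roughly 99% of it, before further dilution into culture.

Vesicle-bound IL-6 would survive those washes. However, 1,900 pg/mL is roughly 5 × 10^10 molecules/mL, or about seven antibody-accessible molecules on every particle added. That would be remarkably heavy loading for a bulk vesicle preparation, whereas a million stimulated myeloid cells can readily secrete this amount. I expect carryover to be minor.

Following the secreted IL-6 onward, I see that some will be consumed or degraded over 24 hours. It is fairly stable in medium, though, and receptor uptake should be small against nanogram quantities, so this only makes the result a net accumulation.

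I would report about 1,900 pg/mL of induced IL-6 above control at 24 hours, equivalent to 1.9 ng per million cells plated. I would give the measured 2,000 and 100 pg/mL alongside it, a 20-fold difference, and calculate the subtraction within each donor.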